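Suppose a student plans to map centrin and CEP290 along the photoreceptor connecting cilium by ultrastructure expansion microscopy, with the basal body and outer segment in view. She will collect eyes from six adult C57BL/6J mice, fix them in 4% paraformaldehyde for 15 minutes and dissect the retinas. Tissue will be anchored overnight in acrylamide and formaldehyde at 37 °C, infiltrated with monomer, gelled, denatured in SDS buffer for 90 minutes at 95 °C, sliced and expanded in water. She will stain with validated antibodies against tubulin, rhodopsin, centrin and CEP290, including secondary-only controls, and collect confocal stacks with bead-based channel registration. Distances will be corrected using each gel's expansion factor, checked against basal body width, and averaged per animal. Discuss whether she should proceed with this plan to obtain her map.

Picture the connecting cilium as a tube roughly a micrometre or so long and a fifth to a third of a micrometre wide. We need to preserve it, expand it evenly and locate two proteins within it. Fixation is our first concern, because heavy crosslinking can resist expansion and hide epitopes. Fifteen minutes in paraformaldehyde is mild, however, and should help hold the fragile outer segments in place during dissection. The overnight acrylamide and formaldehyde step then anchors proteins while limiting crosslinks between them, so we have little reason to alter either treatment.

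Could hot SDS destroy what she wants to see? It removes membrane lipids and unfolds proteins, but anchored proteins stay in the gel, and that loosening is what lets microtubule structures expand. Rhodopsin should therefore still outline rod outer segments, while tubulin marks the axoneme and basal body. Antibody penetration could be troublesome in intact retina, but she is staining sliced, delipidated gels with validated antibodies and secondary-only controls.

Next we should ask whether the measurements can support the map. Roughly fourfold expansion brings confocal lateral resolution to around 60 to 70 nanometres in original dimensions. That is ample for following centrin and CEP290 along the cilium, although it would not resolve individual molecular contacts. Colour offsets could mimic displaced protein boundaries, which the bead registration addresses. The cilium might also expand differently from the surrounding gel, but basal body width gives her a local biological check right beside the structure being measured. Finally, the retinal degeneration mutations that trouble some laboratory strains, including rd8 in C57BL/6N, are not expected in C57BL/6J.

None of these risks looks large enough to justify changing the method. I'm fairly confident that the preparation will preserve the landmarks she needs, and that her calibration would reveal a substantial scaling error. We should tell her to go ahead as planned, with a good prospect of obtaining a reliable map of both proteins along the connecting cilium.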